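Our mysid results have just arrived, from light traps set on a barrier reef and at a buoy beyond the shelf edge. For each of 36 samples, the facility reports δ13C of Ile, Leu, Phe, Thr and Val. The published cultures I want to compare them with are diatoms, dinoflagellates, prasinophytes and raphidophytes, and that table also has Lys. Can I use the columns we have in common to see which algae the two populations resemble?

Yes, using the shared columns is reasonable here. Trimming a panel causes trouble when it removes the compound that distinguishes two sources. Among these algae the known case is isoleucine, whose loss can merge diatoms with prasinophytes. Your facility measured isoleucine. You lack only lysine, which helps somewhat, but the four groups should remain separate without it. Follow the ordinary workflow.

1. Remove Lys from the raw culture table, leaving Ile, Leu, Phe, Thr and Val in both datasets.

2. For every culture and mysid sample, average those five values and subtract that average from each. This removes baseline shifts common to the whole sample. Do not reuse published values centred over six compounds, because they refer to a different mean.

3. Leave the same centred column out of both tables. The five sum to zero, so any four hold all their information.

4. Train a linear discriminant analysis on the cultures, with algal group as the class.

5. Run leave-one-out cross-validation and read the confusion matrix pair by pair, as you would for any classifier. Experience with this panel is limited to one library, so report the error rates that you obtain yourself.

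6. Classify the mysids and check how far each lies from the culture clusters. The model has no cyanobacterial class and cannot answer "none of these", so mark distant samples as poorly matched.

7. Tabulate the assignments for the reef and the buoy, and compare their frequencies. Describe them as the share of samples resembling each algal group, which is different from that group's share of the diet.

State the five compounds in your methods. There is no need to delay the analysis for lysine measurements or to pool any groups in advance.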